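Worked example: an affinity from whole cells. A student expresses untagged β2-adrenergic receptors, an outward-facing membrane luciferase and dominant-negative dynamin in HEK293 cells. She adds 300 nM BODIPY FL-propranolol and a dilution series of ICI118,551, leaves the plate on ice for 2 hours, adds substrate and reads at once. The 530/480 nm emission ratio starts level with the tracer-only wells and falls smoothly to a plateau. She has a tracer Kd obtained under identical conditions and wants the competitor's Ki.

This receptor and competitor give trouble in bystander BRET when live cells spend a long incubation at room temperature. Low concentrations of ICI118,551 then lift the signal above that of tracer alone, which spoils a sigmoid fit. The untested explanation is that extra receptor reaches the surface, something a dynamin block on endocytosis would not prevent.

Her cells, however, spent the 2 hours on ice, the condition that removes the rise, and had little time to warm. The level start of her curve agrees with this. The ordinary analysis is therefore right.

She should subtract the tracer-free ratio from each well, express the remainder as a percentage of the tracer-only signal, and fit a one-site competition curve. An IC50 in the region of 10 nM would be unsurprising. With all concentrations in nM, Ki = IC50/(1 + 300/Kd). As in any equilibrium assay, she should confirm that a longer incubation gives the same IC50, and state the temperature alongside the Ki. No correction for trafficking is needed.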